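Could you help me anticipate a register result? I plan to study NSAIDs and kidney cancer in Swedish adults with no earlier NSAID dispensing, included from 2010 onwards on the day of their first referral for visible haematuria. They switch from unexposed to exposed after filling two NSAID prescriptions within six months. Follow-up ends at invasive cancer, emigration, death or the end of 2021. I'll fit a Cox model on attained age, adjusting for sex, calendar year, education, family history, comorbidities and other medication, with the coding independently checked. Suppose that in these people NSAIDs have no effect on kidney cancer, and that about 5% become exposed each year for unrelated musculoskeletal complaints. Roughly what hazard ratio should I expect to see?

Picture a patient whose kidney tumour has just bled. On referral day she enters your cohort, unexposed by definition. She waits days or weeks for imaging, and within a few months she is diagnosed and leaves follow-up, having had only about a 1% chance of becoming exposed. Another patient has a clear work-up, develops a sore knee three years later and fills two prescriptions. By then he has long left the high-risk state in which you recruited him.

Your model compares these two whenever they are the same age, regardless of time since referral. That would matter little if risk changed gently after entry, but here it probably falls around a hundredfold. Nearly all the dangerous early months count as unexposed, while exposed time comes mostly from people already investigated and cleared. Correct time-varying coding does not prevent this, and calendar year captures little of it because people enter throughout the study.

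For a rough size, take 100,000 people followed for an average of five and a half years, giving about 90,000 exposed and 460,000 unexposed person-years. If the work-up finds kidney cancer in 1.5%, that gives 1,500 cases, perhaps 15 of them exposed. A later rate of five per 10,000 person-years adds 45 exposed and 230 unexposed cases. The overall rates are then about 7 and 37 per 10,000, without any drug effect.

You should therefore expect a spuriously protective hazard ratio of roughly 0.2, plausibly 0.1–0.4 depending on diagnostic yield and later incidence. Use time since referral as the timescale and adjust flexibly for age, or stratify finely on time since referral, especially in the first year. Starting follow-up at twelve months among those still cancer-free is a useful companion analysis. Those changes should bring the estimate back to about 1.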